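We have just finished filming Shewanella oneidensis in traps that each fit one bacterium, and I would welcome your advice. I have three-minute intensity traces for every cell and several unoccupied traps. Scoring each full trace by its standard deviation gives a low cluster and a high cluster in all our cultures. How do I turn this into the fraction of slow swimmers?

Follow each cell through time first. Trapped swimmers can alternate between active and quiet spells, so even a repeatable low cluster can overcount slow cells. Compute SD(sliding 5-second window)/SD(unoccupied trap). If the pooled values show two modes, threshold where two fitted, weighted Gaussians cross. Count a cell as persistently slow only if nearly all its windows fall below that threshold. Start at 90% and vary this untested cutoff. Report that fraction with the recording length, keeping it separate from the overall share of time spent slow.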